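Aminooxyacetate is meant to reveal how much hydrogen sulfide one bacterial enzyme makes. Yet treated cultures can release more gas, probably because the inhibitor also stops related enzymes that consume sulfide while other producers keep working.

Catalase destroys peroxide, and so is used to measure peroxide's share of honey's antibacterial action. It also weakens another antibacterial ingredient, methylglyoxal, which can inflate that share. Both tools appear to reach the measurement by a second route.

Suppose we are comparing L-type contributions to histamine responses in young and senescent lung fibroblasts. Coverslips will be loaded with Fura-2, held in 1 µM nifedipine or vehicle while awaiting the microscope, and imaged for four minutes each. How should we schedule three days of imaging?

This too is a subtraction, which assigns every action of a reagent to one target.

| Tool | Intended target | Other effect |
|---|---|---|
| Aminooxyacetate | Sulfide production | Probably less consumption |
| Catalase | Peroxide | Weaker methylglyoxal action |
| Nifedipine | L-type entry | Possible calcium rise |

A rise while coverslips wait could shrink histamine responses and pass for block. Limited evidence shows that even 1 µM nifedipine can raise lung fibroblast calcium, so reserve day one for checking both ages. Test for entry with 50 mM KCl replacing NaCl, then confirm histamine responsiveness. On fresh coverslips, image two minutes of baseline and the entire ten-minute drug or vehicle wash-in. Book the remaining days for the comparison only if potassium evokes entry and nifedipine alone does nothing.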